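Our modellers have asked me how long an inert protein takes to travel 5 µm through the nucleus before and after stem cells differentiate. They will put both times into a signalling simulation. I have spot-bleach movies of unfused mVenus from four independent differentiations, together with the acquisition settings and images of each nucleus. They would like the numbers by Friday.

The characteristic time in three dimensions is t = L²/(6D), so any error in D goes straight into their simulation. A quick single-coefficient fit could invent a delay: if differentiation adds a small, deeply bleached slow population, the fitted D falls while most molecules travel as quickly as ever.

I cannot assume that population exists, because published findings disagree. My own curves will have to decide.

First I will build a one-pool simulation with reflecting nuclear boundaries, the true bleach length and the gap before imaging. After matching the bleach depth to the first frame, I will fit whole recoveries by least squares for each cell state. Then I will average the residuals and examine the earliest points. Only if a second pool eliminates a discrepancy seen across differentiations will I adopt it. Should its coefficient be poorly determined, I will share it across nuclei and see whether fixing it at 0.5 or 1 µm²/s changes my answer.

The modellers will get times calculated from the fast D, plus any pre-bleach slow fraction as its own parameter, each bootstrapped over differentiations.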